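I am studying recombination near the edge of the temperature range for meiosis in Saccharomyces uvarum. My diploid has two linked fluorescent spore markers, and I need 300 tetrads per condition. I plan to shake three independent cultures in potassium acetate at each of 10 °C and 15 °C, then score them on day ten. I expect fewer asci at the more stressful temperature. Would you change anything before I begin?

Go ahead with the shaken cultures. Liquid sporulation becomes misleading near a strain's hot limit, around 30 °C for this species, where flasks can nearly fail while acetate plates still work well. Your temperatures are at the cold end. Expect the two methods to perform similarly at 15 °C, with liquid likely to do better at 10 °C, so there is no reason to switch.

Keep pregrowth, cell density, volume and shaking speed the same in both conditions. On day ten, count at least 200 cells twice from every flask. Record the share that are asci and, separately, the share with four spores, since incomplete asci can become more common in the cold. Divide 300 by the latter share to plan your imaging. If one cell in twenty were a tetrad, you would need about 6,000 cells.

Score crossovers only in tetrads where both markers segregate 2:2, and dissect about 24 tetrads per temperature to check viability. Then compare map distances, using the independent cultures as your replicates.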